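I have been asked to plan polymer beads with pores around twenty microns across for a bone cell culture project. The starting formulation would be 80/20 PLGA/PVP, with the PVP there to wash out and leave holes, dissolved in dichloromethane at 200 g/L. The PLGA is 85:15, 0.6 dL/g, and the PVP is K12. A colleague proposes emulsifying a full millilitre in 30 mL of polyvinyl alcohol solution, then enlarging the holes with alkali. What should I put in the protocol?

I need to settle the volume before I think about alkali. One millilitre in thirty is about 3.3%. In single emulsions of this 80/20 blend, pores are small or missing once the organic phase reaches 3% of the water volume. They reach micron scale at 2–2.5% and drop below a micron at 1%. Alkali only partly compensates, and beads made at 2.8–3% remain comparatively dense after it. So I will use 0.6 mL, which is 2%.

That alone won't get me to twenty microns. The next control is the PVP share. With the ratio held at 2%, going from 70/30 to 40/60 PLGA/PVP takes pores from several microns to tens of microns. I will start with 40/60, although only my own images can tell me how close that lands to twenty.

For each millilitre of dichloromethane solution, I need 80 mg of PLGA and 120 mg of PVP. I will inject 0.6 mL into 30 mL of 0.5% w/v polyvinyl alcohol and homogenize for a minute at 10,000–13,000 rpm. After overnight evaporation at room temperature, I will freeze-dry, wash away the PVP and sieve between 40 and 100 µm. Then I will measure pores by scanning electron microscopy, breaking some beads to see beneath any skin.

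If the openings need a little widening, I will mix 30 parts of 0.25 M sodium hydroxide with 70 parts of ethanol, etch for 0.5–3 minutes, and stop with a fiftyfold dilution in water. Five minutes ruins the cores of 70/30 beads, so I will begin at thirty seconds.

Unexpectedly fine pores would send me to a comparison of 0.3, 0.6, 0.75 and 0.9 mL, keeping stock, speed and beakers identical. I would repeat and keep an interior best, explore past a best at either edge, or return to blend and etching if volume made no difference.

The protocol will specify 40/60 at 0.6 mL per bath.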